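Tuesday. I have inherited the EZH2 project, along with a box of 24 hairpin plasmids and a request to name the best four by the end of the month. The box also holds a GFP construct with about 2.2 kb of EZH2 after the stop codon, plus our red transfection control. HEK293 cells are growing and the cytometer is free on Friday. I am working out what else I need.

Using the existing construct is tempting, but what would a middling result mean? It could be a middling hairpin, or a good one understated by a long insert. My sites run all the way to the far end, where knockdown tends to look poorest. I couldn't reject any of those honestly.

So cloning comes first. I'll map the sites and cover them with perhaps five overlapping pieces of 400–650 bp. Each gets its own copy of the backbone, sense strand straight after GFP's stop, and each hairpin meets only a piece containing its site. Five reporters also means five sets of empty-vector and non-targeting controls.

At 48 hours I'll take percent positive times geometric mean for both colours, then compute 100 × [1 − (green/green₀)/(red/red₀)] against the matching empty vector. I want upwards of 75% with red barely moving.

That size range isn't firmly established, so I'll see whether scores still sag with distance and reclone closer if they do. My final four must also lower endogenous EZH2 mRNA.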